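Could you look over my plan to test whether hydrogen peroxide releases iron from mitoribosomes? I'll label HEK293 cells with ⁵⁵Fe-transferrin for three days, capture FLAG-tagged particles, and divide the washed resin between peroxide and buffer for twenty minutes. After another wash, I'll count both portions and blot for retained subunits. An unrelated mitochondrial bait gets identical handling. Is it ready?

A broad stress combined with a cell-supplied label makes me ask whether treatment could change the labelling itself. Intestinal organoids illustrate the danger: microbial colonization can brighten a dye used to report pumping, possibly by increasing its activation.

The version in iron pull-downs needs living cells that respond. After ISCU2 depletion they import extra iron, and counts can rise despite real clusters, probably through mitochondrial aggregates. Reports are mixed, so anyone using that knockdown should check, and preferably test specificity by depleting the ligating subunits.

Your peroxide arrives after purification. Both portions start with the same label, and no cell remains to import more. Go ahead, compare counts above the control bait, and read a loss with subunits retained as iron release.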